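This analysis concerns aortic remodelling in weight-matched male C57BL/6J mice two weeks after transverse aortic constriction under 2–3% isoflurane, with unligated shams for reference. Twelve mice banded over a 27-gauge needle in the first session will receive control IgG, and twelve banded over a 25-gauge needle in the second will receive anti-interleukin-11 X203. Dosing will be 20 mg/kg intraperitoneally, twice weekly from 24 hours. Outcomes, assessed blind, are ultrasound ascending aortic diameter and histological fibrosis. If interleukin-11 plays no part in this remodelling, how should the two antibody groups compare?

The comparison depends on both groups receiving the same mechanical stimulus, and the needle sets the size of the opening left in the aorta. A 27-gauge needle is about 0.41 mm across and a 25-gauge about 0.51 mm, so your X203 mice will have roughly 55% more lumen area at the band. At a given flow, the pressure drop across a tight stenosis scales approximately with the inverse square of area, which suggests a gradient a little over twice as large in the IgG mice. That is a rough figure, and changes in flow will narrow it, but you are still comparing severe with moderate constriction.

Is that enough to matter? The ascending aorta lies upstream of the band, and its dilatation and fibrosis are driven by that load. Two weeks is long enough for both to develop, and the difference between gauges could readily be as large as the drug effect you hope to find. Weight matching and blinded assessment cannot remove it, and the shams only show what happens without a band. Surgical session also coincides with treatment, although day-to-day variation in tying or anaesthesia is probably much smaller than the needle effect.

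If interleukin-11 plays no part, you should therefore still expect the X203 group to have smaller ascending aortic diameters and less fibrosis than the IgG group, probably lying between IgG and sham. This would look like protection by the antibody. Adjusting afterwards is unlikely to rescue it, because gauge and treatment coincide completely and the gradients may barely overlap.

Use one gauge throughout, randomise to antibody within each session, and check the Doppler velocity across the band before the first dose. If the mice are already banded but not yet dosed, split each session into six IgG and six X203 and compare within gauge. With that design, the antibody groups should look alike if interleukin-11 is irrelevant.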